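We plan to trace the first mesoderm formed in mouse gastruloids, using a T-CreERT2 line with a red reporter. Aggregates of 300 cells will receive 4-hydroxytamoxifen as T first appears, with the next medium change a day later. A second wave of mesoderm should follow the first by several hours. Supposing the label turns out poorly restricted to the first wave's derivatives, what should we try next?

Before adjusting anything, notice that both waves pass through the same driver state during one exposure. In that arrangement, being first gives a cell no assured advantage. Its chance of being marked probably depends on how much recombinase it makes as well as on how much drug it meets.

In the embryo, T is weaker when ventricular progenitors leave the streak than when atrial progenitors do, and an early dose labels the later group about three times as completely. If T also climbs in your aggregates, you could credit the first wave with the second wave's fates. That is only a suspicion in gastruloids, so stain both stages together for the oestrogen receptor domain, image them identically and compare nuclear intensity.

I wouldn't simply add the drug sooner. That can pair leftover drug with weak Cre, and in embryos it gives sparse label with no demonstrated selectivity. You can wash a culture, but you would still need to measure how long activity persists.

Instead, distinguish the waves by when labelling begins. Start matched batches at successively later times, perhaps four hours apart. Once the derivatives are recognisable, measure the labelled fraction of each within every aggregate. Assign to the first wave those that lose label first as induction is delayed.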